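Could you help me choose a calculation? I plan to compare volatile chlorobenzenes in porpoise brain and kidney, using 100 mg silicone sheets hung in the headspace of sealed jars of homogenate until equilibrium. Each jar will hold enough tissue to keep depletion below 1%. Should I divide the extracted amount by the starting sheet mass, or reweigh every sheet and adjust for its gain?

Most people would ask whether the sheets drain the sample, but depletion below 1% settles that.

Your calculation does attribute a whole extract to one material, and that overstates a concentration whenever something else brings analyte along. Sheets buried in tissue absorb lipid, which carries contaminants of its own. The gain differs between organs regardless of fat content, roughly 0.3% in brain against 0.6% in kidney, so each immersed sheet needs correcting by its own weight gain.

That transfer requires contact, however, and your sheets hang above the tissue. Chlorobenzenes cross the air gap, whereas storage fats and membrane lipids are effectively nonvolatile. Take your first option: subtract the procedural blank, divide by the starting sheet mass, and compare the organs directly.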